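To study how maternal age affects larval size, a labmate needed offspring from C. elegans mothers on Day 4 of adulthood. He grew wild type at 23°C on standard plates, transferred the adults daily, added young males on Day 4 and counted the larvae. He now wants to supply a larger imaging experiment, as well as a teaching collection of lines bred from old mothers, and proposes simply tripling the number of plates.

Adding males was right, because self-sperm are mostly depleted at that age. Before tripling the work, he should try raising the yield per mother with transient FUdR. Despite its use for preventing hatching, a single early day on the drug can leave aged, mated worms more productive than untreated ones.

He should expose them to 25 µM starting 48 hours after egg preparation, wash them onto seeded, drug-free plates at 72 hours, and introduce Day 1 males at 144 hours. The benefit is not widely confirmed, so he should first run pulsed and unpulsed groups, both mated and unmated. The number of viable larvae per mother and the fraction of mothers giving any will show how many plates he needs.

If the yield improves, he can adopt the pulse for the teaching collection, where obtaining descendants is the whole aim. The imaging experiment needs more care. FUdR inhibits DNA synthesis and could alter the germline effects he is studying, so conclusions about maternal age and larval size should rest on untreated mothers.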